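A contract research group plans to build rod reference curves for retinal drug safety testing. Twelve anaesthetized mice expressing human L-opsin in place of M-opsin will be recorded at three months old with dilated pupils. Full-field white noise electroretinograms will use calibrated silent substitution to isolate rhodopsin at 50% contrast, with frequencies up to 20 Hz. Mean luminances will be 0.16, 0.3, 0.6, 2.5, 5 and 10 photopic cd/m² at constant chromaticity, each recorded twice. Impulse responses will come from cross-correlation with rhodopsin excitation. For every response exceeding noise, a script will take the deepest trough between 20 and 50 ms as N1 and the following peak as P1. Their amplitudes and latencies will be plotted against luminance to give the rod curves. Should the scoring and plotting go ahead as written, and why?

The script assumes that the rod response remains a trough followed by a peak at every luminance. The series spans 10/0.16, or about 60-fold. Assuming 500 isomerizations per rod per second for each cd/m², it runs from 0.16 × 500 = 80 to 10 × 500 = 5,000 per second. The conversion depends on the spectrum, and a severalfold error could move the top end towards or away from saturation, so this does not establish whether rod responses will vanish. Either way, the series probably crosses a substantial change in adaptation.

Over such a range, the sensitive rod bipolar pathway becomes compressed, and routes such as rod-cone coupling can contribute relatively more. The electroretinogram sums components with different signs and delays. At 15 Hz, half a cycle is 1,000/(2 × 15), or about 33 ms, comparable to plausible delays between slow and fast rod signals. The response could therefore shrink at intermediate luminances and return with a different shape or even reversed polarity, despite perfect rod isolation.

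Cone intrusion is a lesser concern because the L-opsin substitution and calibration favour good separation, although a small residual could matter where rod signals are weak. Dilation and constant chromaticity remove pupil and spectral changes as explanations.

The noise criterion protects against scoring an absent response, but an inverted response would pass it. The script would then select a window edge or the dip after an early positive wave, call it N1, and label a later ripple P1. Both repeats could agree, producing convincing curves that join different components. Widening the window would not fix that.

The recordings should go ahead, but the scoring should not run as written. First inspect the signed, full-length impulse responses at each luminance in both repeats. Then join N1 and P1 values only across luminances that preserve the same trough-then-peak form, reporting other forms separately. Conventional scoring will very probably work at the three dim levels. A change of form at 2.5 cd/m² and above is a substantial risk, although actual inversion is uncertain, and results on it differ between labs.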